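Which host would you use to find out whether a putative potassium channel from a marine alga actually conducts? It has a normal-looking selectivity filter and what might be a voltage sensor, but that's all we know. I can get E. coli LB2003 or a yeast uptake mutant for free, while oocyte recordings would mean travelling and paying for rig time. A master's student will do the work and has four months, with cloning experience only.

I'd use oocytes, provided someone at the rig can help with injections and recording. Both free hosts need the channel to open at least occasionally at very negative potentials. If that voltage sensor opens it on depolarisation, a perfectly good channel could give little or no growth, and the student could finish with an uninterpretable negative. Voltage clamp lets you look for the conditions that open it.

Book the visit now, and spend the first six weeks cloning a codon-optimised gene into an oocyte vector such as pGEMHE, with and without GFP, and making capped RNA. Aim for one or two weeks of recording in month three, leaving time for a repeat. Ask the host lab to inject beforehand, so you aren't paying to wait for expression.

Inject about 5 to 25 ng per oocyte and record after two to four days, alongside water-injected oocytes and a known potassium channel. Step from about −140 to +60 mV in 2, 20 and 96 mM potassium, replacing it with sodium or NMDG, and include pulses of several seconds for slow gating. A tail current reversal shift approaching 58 mV per tenfold change shows potassium selectivity. Take a filter mutant too, because foreign proteins can induce endogenous currents. If nothing appears, check surface GFP, then try HEK293 cells with a collaborator.

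If travel is unaffordable, choose yeast, which is the safer free host for a eukaryotic membrane protein. Compare the channel, filter mutant, empty vector and KAT1 on arginine phosphate plates with 1, 3, 5, 7.5, 10, 20 and 100 mM KCl for five days at room temperature and 30°C. A mostly shut channel may rescue only just below the concentration where vector starts growing. Such weak rescue varies between labs, so find that threshold on your own plates and repeat around it. Rescue that needs an intact filter is good evidence of conduction. LB2003 is faster, and worth trying if the protein looks bacterial or is predicted to go to the chloroplast.

Before ordering the gene, check that the gene model is complete and look for calcium or cyclic nucleotide binding domains, since those would change what you need to add during recording.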